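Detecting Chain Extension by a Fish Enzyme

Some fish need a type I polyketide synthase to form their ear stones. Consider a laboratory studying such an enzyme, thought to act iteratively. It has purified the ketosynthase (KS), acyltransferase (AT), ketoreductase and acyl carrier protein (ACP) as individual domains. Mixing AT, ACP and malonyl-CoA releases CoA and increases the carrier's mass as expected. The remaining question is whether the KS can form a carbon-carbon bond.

Design the opening experiment around two carriers, the fish ACP and *E. coli* holo-ACP. The native domain seems the natural choice, but without its tether it may load properly and still leave an active KS with no detectable product. A type II carrier, which functions naturally as a separate protein, can overcome a failure that persists through changes of boundaries, time and temperature. Many excised ACPs do work, and rescue is not established in fish, so test both.

Equalize the holo concentrations, then verify carrier loading and KS priming by mass spectrometry. CoA release is insufficient because the AT also hydrolyzes its substrate. Incubate each carrier at 100 µM with 5 µM of each enzyme, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH for three hours at room temperature and pH 7.5. After alkaline release, acidification, extraction and silylation, look for 3-hydroxybutyrate by GC-MS.

A peak that matches the standard and requires KS demonstrates one condensation. Absence with both carriers settles nothing. The isolated KS may itself be impaired, so turn next to the complete synthase.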